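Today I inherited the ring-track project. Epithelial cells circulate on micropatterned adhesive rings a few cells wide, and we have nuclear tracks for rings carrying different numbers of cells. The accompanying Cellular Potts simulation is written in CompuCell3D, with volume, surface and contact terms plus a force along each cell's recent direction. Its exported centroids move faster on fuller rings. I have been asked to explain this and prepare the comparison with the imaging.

I need to know how a simulated cell gets past the one ahead on a crowded ring. They might travel together. However, nothing in these energy terms guarantees that a cell remains one object, so it might also cross its neighbour as loose pixels. Changing the software or geometry does not remove that possibility, and neither centroids nor extra seeds will reveal it.

I will therefore export the label images and watch full rings with every cell coloured differently. I will count connected components per label, accounting for any periodic boundaries, and graph the proportion of broken cells against occupancy.

The essential control is to repeat every occupancy with connectivity enforced as the only change. I should be prepared for the slope to flip. Since this rejects moves, I must also verify that one cell on an empty ring still travels realistically, and adjust its motility if it does not. I do not know how large the effect is on rings, so I will cover a sensible range of forces and contact energies.

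If keeping cells whole removes the acceleration, I will report it as a simulation artefact. Otherwise, I will disable ingredients individually to see what drives it.

For the imaging comparison, I will match each ring's observed density, exclude the settling period and take positions roughly 50 Monte Carlo steps apart to limit jitter. With e as the unit heading, I will compute C(τ) = ⟨e(t)·e(t+τ)⟩ and fit φ·exp(−τ/τp) at nonzero lags. Circling itself turns the heading, so I must inspect that fit before trusting τp. Then I can compare speed, persistence, clustering and neighbour alignment across occupancies. Streaming alone would prove little.

Should intact cells miss the data, I will look in the movies for the missing behaviour. Should they match, I can claim a sufficient mechanism, with soluble signals still untested.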